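Mass spectrometry can be used to work out the order in which an enzyme adds two hydroxyl groups to arginine. However, the finished product can decay on standing. It then reads low, and an apparent intermediate may really be a breakdown product.

Similarly, premixing an inhibitor with crude cell membranes is meant to give it time to bind its target. Yet inhibition can fade during that time, possibly because other enzymes consume the drug. Both procedures assume that something stays constant through a wait when it doesn't.

**Exercise**

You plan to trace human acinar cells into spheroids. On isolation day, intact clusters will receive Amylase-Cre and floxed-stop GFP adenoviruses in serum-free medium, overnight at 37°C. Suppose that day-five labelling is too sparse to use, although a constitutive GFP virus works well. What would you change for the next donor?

**Solution**

The overnight exposure is also a wait during which something essential can disappear. Amylase promoter activity corresponds to the unstable product or the drug, and duct-like cells to the breakdown products, although here the change is one of cell identity. The promoter weakens as the vectors arrive, so many originally acinar cells never make enough Cre, and their contribution is undercounted.

The two assays are helped by cutting the delay. Here you can keep the time and suspend the change, because cold maintains acinar identity and happens to permit adenoviral transduction. Add each virus at a multiplicity of 100 and incubate at 4°C for the whole night, since three cold hours are unreliable. Wash, add medium with 5% serum, and allow five days at 37°C. Expect nearly 30% labelling in directly plated cells, more than after warm exposure, and confirm the figure in your spheroids.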